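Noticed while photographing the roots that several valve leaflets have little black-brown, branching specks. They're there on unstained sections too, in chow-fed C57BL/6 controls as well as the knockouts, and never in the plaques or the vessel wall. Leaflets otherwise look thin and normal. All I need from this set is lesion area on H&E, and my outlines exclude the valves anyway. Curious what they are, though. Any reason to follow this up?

They are almost certainly melanocytes, which are normal residents of the heart valves in pigmented mice such as C57BL/6. The branching shape, the colour on unstained sections and their presence in otherwise healthy leaflets in both groups all fit. The amount varies between animals, so some roots will be much more speckled than others.

There's no reason to follow this up, and your lesion areas are unaffected. If you ever use the spare sections for von Kossa or DAB staining, the melanin could be mistaken for calcium or positive cells, so keep the leaflets outside your outlines then too.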